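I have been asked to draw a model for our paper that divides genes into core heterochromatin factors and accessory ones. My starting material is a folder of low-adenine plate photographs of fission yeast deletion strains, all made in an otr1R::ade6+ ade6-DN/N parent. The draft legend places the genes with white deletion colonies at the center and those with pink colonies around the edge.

That layout could be backwards. Although clr4∆ approaches white with ade6-m210, it remains pink with ade6-DN/N, so pink here can mean total heterochromatin loss. White may instead signal a chaperone defect, altered transcription, or silencing of a gene required for pigment. Because labs have had mixed results, I will check by replating our strains beside the parent and clr4∆ in the same background. Deletions matching clr4∆ become my candidates for the core, and whiter ones stay unassigned. I will draw the model once transcript measurements and H3K9me2 ChIP support the placements.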